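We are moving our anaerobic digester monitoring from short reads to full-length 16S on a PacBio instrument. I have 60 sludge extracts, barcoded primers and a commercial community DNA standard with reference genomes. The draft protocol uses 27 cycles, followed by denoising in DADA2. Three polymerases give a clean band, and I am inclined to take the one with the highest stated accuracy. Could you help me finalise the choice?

Rank them by measured chimera formation. On any sequencer, unfinished PCR products that primed on related templates appear as hybrid reads, and stated accuracy covers only misincorporation. Denoising corrects most wrong bases, whereas many hybrids escape filtering.

Amplify your standard with each enzyme at 27 cycles and fewer. Compute every two-parent chimera of its references, then find the percentage of reads at least three bases closer to a chimera than to any reference. Favour the lowest percentage with acceptable yield and denoised errors. Rankings from short amplicons may not carry over.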